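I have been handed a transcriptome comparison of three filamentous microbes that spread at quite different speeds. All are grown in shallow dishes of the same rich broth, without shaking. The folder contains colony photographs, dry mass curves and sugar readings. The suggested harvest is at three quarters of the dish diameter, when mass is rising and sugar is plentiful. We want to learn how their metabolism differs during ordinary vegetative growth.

I need to stage these cultures by their remaining free amino acids. Half can vanish with only a fifth of the surface covered, and neither rising mass nor leftover sugar rules out exhaustion. Species react differently to running out, so the error won't cancel. I'll assay filtered, deproteinized broth across a pilot for each species, divide by the uninoculated value, and harvest while about half or more remains. That cutoff is provisional. Then I'll assay every experimental dish and sequence only those that pass, confirming similar levels across species.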